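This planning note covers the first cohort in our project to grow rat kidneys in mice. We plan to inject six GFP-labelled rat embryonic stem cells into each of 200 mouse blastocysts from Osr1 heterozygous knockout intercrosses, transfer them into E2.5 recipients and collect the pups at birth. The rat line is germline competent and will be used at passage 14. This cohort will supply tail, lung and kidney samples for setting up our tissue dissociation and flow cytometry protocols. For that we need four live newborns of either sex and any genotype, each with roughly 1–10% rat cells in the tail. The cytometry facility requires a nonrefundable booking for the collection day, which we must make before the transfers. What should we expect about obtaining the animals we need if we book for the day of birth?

The main apparent threat is the knockout. Osr1-null embryos usually die before birth, with heart as well as urogenital defects, and rat cells might not rescue them. However, three quarters of the embryos should be wild type or heterozygous, giving 200 × 0.75 = 150 candidates that need no rescue. Any genotype will serve.

Interspecies incompatibility could also remove chimeras before collection, but death and malformation are concentrated among embryos with high rat contribution. The requested 1–10% is well within the range compatible with live birth. Germline competence does not guarantee contribution in mice, but it supports the line's quality, and passage 14 is no particular concern.

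As planning assumptions, if 25% of the candidates reach birth and 30% of those fall within the tail range, the yield is 150 × 0.25 × 0.30, or about 11 pups. Halving either rate leaves 11 ÷ 2, or five to six, while halving both would miss the target. Green fluorescence alone will not establish that a pup qualifies, but the booked cytometry will measure that directly.

Suitable pups could nevertheless exist and be unavailable on the day. Gestation follows the recipient's clock, so term at about E19.5 falls 19.5 − 2.5 = 17 days after transfer. Natural delivery varies with strain and litter size, and small litters risk late birth or cannibalism. Nothing in the plan removes that risk, which matters with a fixed booking.

The booking should go ahead for the recipient strain's expected day of birth. At least four suitable newborns are likely, although confidence is only moderately high because this line's yield in mice is not stated. The one precaution is to deliver any recipients still pregnant that morning by caesarean section.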